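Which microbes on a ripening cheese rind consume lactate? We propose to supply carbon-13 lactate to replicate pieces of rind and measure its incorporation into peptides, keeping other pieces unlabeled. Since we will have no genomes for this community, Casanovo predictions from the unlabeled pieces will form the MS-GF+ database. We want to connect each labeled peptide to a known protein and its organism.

Each spectrum credits its label to one winning sequence. Admitting more predictions admits more same-mass challengers, which displace reference peptides in carbon-13 E. coli mock communities. Error control cannot reinstate the losers, so filtering belongs before the search. In those mixtures, 0.99 nets about a tenth more labeled reference matches than 0.95.

For rind, treat scores above 0.99 as a starting point. Search a few replicates independently at both cutoffs, at 1% spectrum-level false discovery, counting labeled known-protein matches present in two or more samples. Loosen the cutoff only if 0.99 finds fewer.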